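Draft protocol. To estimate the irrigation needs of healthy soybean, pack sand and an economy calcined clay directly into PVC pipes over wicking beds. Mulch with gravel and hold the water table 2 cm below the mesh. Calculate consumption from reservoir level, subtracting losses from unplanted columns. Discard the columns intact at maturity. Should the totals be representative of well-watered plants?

Comments. Evaporation and leaks are what most readers will query, but the unplanted columns account for them.

This draft takes an absolute value from organisms in an artificial enclosure. If the enclosure changes how they develop, even a flawless measurement describes the wrong subject.

Soybean in such columns has grown stunted and shallow-rooted when the PVC was left bare. The reason and the size of the effect are unknown. Smaller plants generally transpire less, so expect totals that are probably too low, and an irrigation allowance that falls short. The pipes need liners although no roots will be recovered, and the clay needs its own test.

1. Insert polyethylene tubing into every rooting pipe, including borders, with the bottom open.
2. Fill with 60% sand and 40% clay by volume, tapping it down onto the mesh.
3. Grow a preliminary set to maturity. Replace the clay if plants develop necrotic spots or die early, however well it wicks.
4. In the main run, inspect rooting depth in a few columns before accepting the totals.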